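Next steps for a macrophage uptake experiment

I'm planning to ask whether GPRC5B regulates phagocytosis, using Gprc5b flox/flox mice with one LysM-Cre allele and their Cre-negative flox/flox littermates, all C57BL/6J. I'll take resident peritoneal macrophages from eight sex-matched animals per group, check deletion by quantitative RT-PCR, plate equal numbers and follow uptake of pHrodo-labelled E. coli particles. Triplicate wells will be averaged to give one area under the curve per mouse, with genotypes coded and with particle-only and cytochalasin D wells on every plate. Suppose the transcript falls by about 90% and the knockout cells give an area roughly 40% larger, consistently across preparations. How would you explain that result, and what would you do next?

pHrodo brightens in acidic compartments, so its signal reports particles delivered to acidified phagosomes, with cytochalasin D establishing how much depends on actin-driven engulfment. LysM-Cre deletes efficiently in resident peritoneal macrophages, consistent with your 90% fall in transcript.

The driver also replaces one copy of Lyz2, and only your knockouts carry it. Could that explain the difference? Cre expression or reduced lysozyme would have to raise the signal by about 40% on its own. However, one Lyz2 copy remains, lysozyme digests bacterial walls without driving engulfment or acidification, and any Cre toxicity would more likely impair uptake. A single driver allele is therefore an unlikely explanation.

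The best reading is that **GPRC5B normally restrains phagocytosis in these macrophages**, and deleting it releases that restraint. Littermate controls, coded samples and consistent results with the mouse as the unit of analysis support that conclusion.

Next, I would image uptake of particles carrying a pH-insensitive label, quenching those outside the cells, to learn whether more cells engulf, each cell takes more, or faster acidification contributes. I would then pursue the mechanism. Because cAMP suppresses phagocytosis and GPRC5B can modulate other receptors, compare cAMP and uptake in both genotypes after PGE2 or an EP2 agonist, and after EP2 blockade. Weaker agonist responses in knockouts, together with blockade raising control uptake towards the knockout level, would suggest that GPRC5B supports this inhibitory pathway.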